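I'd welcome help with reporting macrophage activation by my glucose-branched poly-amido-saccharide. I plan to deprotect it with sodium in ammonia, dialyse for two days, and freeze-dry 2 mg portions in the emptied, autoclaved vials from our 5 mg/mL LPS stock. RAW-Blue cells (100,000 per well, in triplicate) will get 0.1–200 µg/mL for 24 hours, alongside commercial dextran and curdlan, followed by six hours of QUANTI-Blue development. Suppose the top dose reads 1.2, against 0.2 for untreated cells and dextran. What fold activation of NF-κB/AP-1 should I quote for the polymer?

The arithmetic gives sixfold before blank subtraction, but the vials undermine attributing that to your polymer. Autoclaving does not reliably destroy endotoxin, and the polymer enters those vials after deprotection and dialysis, so nothing downstream removes it.

As a rough estimate, a 10 µL film of 5 mg/mL stock leaves 50 µg of LPS. Taken up into 2 mg of polymer, that gives 5 µg/mL at your top dose. Even if rinsing and autoclaving eliminated 99.9%, you would still have 5 ng/mL, enough to activate RAW-Blue cells strongly. The contaminant would dilute along with the polymer, producing a convincing dose response. Commercial dextran never enters those vials, so its low reading offers no reassurance.

I wouldn't quote any fold activation for the polymer from this preparation. The 1.2 most likely reflects LPS carryover, which would hide any true activity. Use fresh polymer, endotoxin-free water and new pyrogen-free vials, or glass baked at 250°C for at least 30 minutes. Carry a polymer-free blank through dialysis and drying. Measure endotoxin with spike recovery, preferably by recombinant factor C because glucans can trigger ordinary LAL, and test polymyxin B or TLR4 inhibition alongside an LPS control. Then report the blank-subtracted ratio from the clean material.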